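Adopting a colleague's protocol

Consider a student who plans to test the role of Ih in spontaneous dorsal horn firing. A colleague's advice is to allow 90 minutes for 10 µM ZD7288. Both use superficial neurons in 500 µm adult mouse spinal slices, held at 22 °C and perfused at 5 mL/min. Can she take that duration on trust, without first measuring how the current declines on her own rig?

She can, because her conditions match those in which the schedule works. In this preparation, Ih disappears gradually under ZD7288, and almost complete block can take well over an hour. The customary 10 to 20 minutes would leave her judging resistance while the current was only partly suppressed.

She should give 5 µM NBQX and 20 µM picrotoxin for 30 minutes, then include ZD7288 with them for another 90. The closing five minutes of each period supply the two spontaneous rates, and a fall of at least 80% counts as inhibition.

Trusting the duration does not excuse her from controls. Firing may run down during a long recording, so she needs vehicle runs of equal length. Even then, an off-target effect remains possible, and silencing argues for Ih dependence without settling it.

A change of tissue, thickness, temperature, flow or concentration would call for timing the block under voltage clamp. Since she is changing none of these, she should adopt the 90 minutes and interleave her vehicle recordings from the first day.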